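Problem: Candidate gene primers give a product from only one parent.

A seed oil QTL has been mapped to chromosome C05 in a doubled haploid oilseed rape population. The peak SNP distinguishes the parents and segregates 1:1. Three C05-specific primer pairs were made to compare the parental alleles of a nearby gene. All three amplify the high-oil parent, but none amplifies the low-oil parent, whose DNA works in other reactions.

Action: Establish whether that parent has the C05 segment before redesigning specific primers. An A-subgenome duplicate may have replaced it. The SNP could still segregate cleanly, probably because its probe detects the homoeologue.

Restore the markers rejected for missing data and sort them by physical position. Look for adjacent failures shared by that parent and the same half of the lines. Then amplify both parents with primers matching A and C, spanning bases that differ between them, and Sanger sequence. Double peaks at those bases indicate both copies. A-only peaks suggest C is missing.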